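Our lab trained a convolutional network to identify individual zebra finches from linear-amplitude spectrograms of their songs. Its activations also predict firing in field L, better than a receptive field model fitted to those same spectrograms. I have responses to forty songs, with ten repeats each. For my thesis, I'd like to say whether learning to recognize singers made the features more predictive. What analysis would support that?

You need to know how the network would score had it never learned. Call the model constructor under several seeds and leave the default weights and normalization statistics untouched. Feed these copies your existing spectrograms, refit the readout, and subtract their average held-out score from the trained one.

Don't make the copies by scrambling your checkpoint. Trained weights tend to be larger than initial ones, and scrambling them can erase song information, making learning look more valuable than it was. How much this matters for birdsong is uncertain, but you can measure it as the default score minus the scrambled score.

Your receptive field model supplies the essential check, provided it uses the same regression and delays. The first untrained layers should come close to it. If they do much worse, examine whether units are silent or saturated.

That model is too weak as a general benchmark, however, because its amplitudes are uncompressed. Fit cochleagram and log-mel versions, pick the winner on validation songs, and report it too. Your untrained copies can fall below that winner without being faulty, since they receive poorer input.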